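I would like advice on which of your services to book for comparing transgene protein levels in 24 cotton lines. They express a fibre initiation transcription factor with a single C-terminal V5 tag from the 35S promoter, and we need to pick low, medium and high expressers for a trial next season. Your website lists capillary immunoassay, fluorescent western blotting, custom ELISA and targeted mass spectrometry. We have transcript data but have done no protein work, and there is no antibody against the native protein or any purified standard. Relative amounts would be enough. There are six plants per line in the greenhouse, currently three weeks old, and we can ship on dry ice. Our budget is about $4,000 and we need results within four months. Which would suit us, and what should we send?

Book fluorescent western blotting with an anti-V5 antibody and total protein normalisation. It is sufficient for ranking 24 lines and shows whether the protein is full length. Capillary immunoassay is the alternative if tissue is scarce or you need finer quantification. Custom ELISA and targeted mass spectrometry need development that would probably exhaust your budget.

Start with a pilot comparing leaves and ovules from four lines spanning your transcript range, plus a nontransgenic control. Even under 35S, some transcription factors are degraded in leaves yet accumulate where they normally act, so do not discard a line on a blank leaf blot. Cotton phenolics can also spoil extracts. If both tissues give weak signals, nuclear enrichment or chemiluminescent detection is the next step. Ask for a quote covering the pilot and three biological replicates per line, with a pooled reference on every gel. If 72 samples cost too much, screen one pool per line and replicate the best nine candidates.

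Your plants should flower in roughly six to eight weeks, which fits your deadline. From each, collect ovules on the day of flowering and about 200 mg from the youngest expanding leaf, at the same time of day. Freeze immediately in liquid nitrogen, keep duplicates at minus 80 °C and ship on dry ice early in the week. Include the predicted protein size, transcript data and zygosity.

Rank the lines in ovules unless the pilot detects the protein reliably in leaves. Even then, leaf rankings may not hold where fibres initiate, so check your shortlist in ovules.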